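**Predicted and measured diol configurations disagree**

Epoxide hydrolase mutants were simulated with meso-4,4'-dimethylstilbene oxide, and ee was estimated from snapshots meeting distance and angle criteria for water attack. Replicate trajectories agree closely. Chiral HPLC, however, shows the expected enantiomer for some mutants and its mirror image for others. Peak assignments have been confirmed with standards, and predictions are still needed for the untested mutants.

**Likely cause:** Classical trajectories hold water about 2.8 Å or more from carbon, while the transition state lies near 2.4 Å. The tolyl groups' clashes and orbital alignment apparently become decisive over that last stretch. Longer runs and retuned criteria are therefore unlikely to help.

**Remedy:** Calculate the two transition states quantum mechanically.

1. Extract substrate, nucleophilic water, catalytic residues and surrounding pocket, about 300–350 atoms altogether. Protonate according to the mechanism, cap with hydrogens and anchor selected edge atoms.
2. Locate the reactant complex and the transition state for attack at each carbon using B3LYP-D3(BJ)/6-31G(d,p). Obtain frequencies, zero-point energies and SMD solvation (dielectric constant 4) at the same level.
3. Apply both corrections to 6-311+G(2d,2p) single points.
4. Subtract the wanted transition state's energy from the unwanted one's to get ΔΔE. The ee is approximately tanh(ΔΔE/2RT).

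**Verification:** This remedy has a short track record. Make sure it reproduces your HPLC assignments in both directions before applying it to untested mutants, and treat gaps within your observed error as ties.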